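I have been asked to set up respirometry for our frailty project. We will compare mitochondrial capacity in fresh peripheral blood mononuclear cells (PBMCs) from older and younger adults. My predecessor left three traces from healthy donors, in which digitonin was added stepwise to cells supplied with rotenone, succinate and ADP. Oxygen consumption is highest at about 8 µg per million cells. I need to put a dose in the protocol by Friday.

These traces arise because digitonin lets succinate and ADP into cells. In PBMCs the response has two phases, and the dose at the top is enough to depress uncoupled respiration later in a full run. My predecessor never added uncoupler, so I can treat 8 only as a ceiling.

I will give separate chambers 2, 3, 4, 5 or 6 µg per million healthy cells, using at least 5 million cells/mL. Digitonin goes in with pyruvate and malate. After 15 minutes, ADP, glutamate and succinate give the ADP-stimulated capacity, P. Careful FCCP titration, without oligomycin, gives the uncoupled capacity, E. I will subtract the rate after rotenone and antimycin A from each.

Healthy PBMCs should have nearly equal capacities, so I want E/P closest to 1 with both rates high. Underdosing lowers P, whereas overdosing lowers E and eventually both.

Storage sensitizes cells to digitonin, so pilot and project samples need the same delay, under 24 hours. The dosing evidence comes from one laboratory, so I will confirm my choice on further donors.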